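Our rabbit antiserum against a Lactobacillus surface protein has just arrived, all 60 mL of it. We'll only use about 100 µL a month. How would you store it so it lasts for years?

Freeze it undiluted at −80 °C, where serum should keep for a decade or more, and keep one working aliquot in the fridge. A manual defrost −20 °C freezer is also good for years, but avoid frost-free models because they warm periodically.

At your rate you have 50 years' supply, so there is no need for hundreds of tiny tubes.

- Mix it gently, thawing in the fridge first if necessary, and spin out any debris at about 10,000 g for 10 minutes.
- Make twenty 0.5 mL aliquots and ten 5 mL reserves in sterile polypropylene tubes with gasketed screw caps, leaving room for expansion. Split a reserve when the small tubes run out.
- Thaw one small tube at a time, add sodium azide to 0.02% and keep it at 4 °C for its five months of use.

Leave azide out of the frozen stock, since it interferes with live cell work such as adhesion blocking assays. It also inhibits HRP, though normal washes after the primary remove it. If you'd rather avoid it, mix the working aliquot with an equal volume of glycerol, keep it liquid at −20 °C and use twice the volume.

Divide the stock between two freezers, and store any preimmune serum the same way. Rabbits can already have antibodies to gut bacteria, so you'll want that control.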